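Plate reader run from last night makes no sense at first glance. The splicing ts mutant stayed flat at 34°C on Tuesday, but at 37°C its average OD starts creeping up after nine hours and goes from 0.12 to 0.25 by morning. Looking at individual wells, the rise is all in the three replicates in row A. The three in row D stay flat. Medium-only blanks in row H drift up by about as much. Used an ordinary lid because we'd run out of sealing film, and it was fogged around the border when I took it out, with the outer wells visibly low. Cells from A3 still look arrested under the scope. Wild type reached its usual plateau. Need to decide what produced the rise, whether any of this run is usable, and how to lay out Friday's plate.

The rise is almost certainly an edge artifact from evaporation and lid condensation. The row H blanks rose as much without cells, the outer wells lost volume, row D stayed flat and A3 still looks arrested. Nothing here suggests the mutant is escaping.

I can keep row D as evidence of no growth at 37°C, with wild type as a qualitative positive control. I'll exclude all perimeter wells and note why. Subtracting the drifting blanks would give row D a false decline, so I'll use their early readings, after warm-up. Wild-type growth rates are only worth taking from interior wells or from before the drift.

On Friday I'll fill the 36 outer wells with 200 µl of sterile water or medium and use only B2 to G11. Mutant, wild type and at least three blanks will be scattered across that block, with the same volume and starting OD as before. I'll borrow or order optically clear, gas-permeable film. Failing that, a prewarmed lid taped around the sides should do, with the top heated a degree or two above the plate if the reader allows it.

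Before averaging, I'll plot each well. If the interior blanks stay flat, the fix worked. If they still drift, I'll wait for film or use flasks in a 37°C water bath.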